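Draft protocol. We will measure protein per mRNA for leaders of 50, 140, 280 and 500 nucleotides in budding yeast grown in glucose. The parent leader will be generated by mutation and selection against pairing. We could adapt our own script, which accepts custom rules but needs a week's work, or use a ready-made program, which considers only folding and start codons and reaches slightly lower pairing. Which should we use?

Comments. A search judged on so few criteria leaves everything else uncontrolled. It tends to reuse whichever patterns score well, and a longer product holds more copies. If those patterns are biologically active, a size series is also a dose series.

Here the patterns may include C-rich motifs, which pair little in a guanine-poor sequence and are reported to repress yeast translation. Their accumulation probably makes long leaders look worse than length alone would, inviting the mistaken conclusion that scanning is costly. A slightly better folding score offers no protection.

Take the week to adapt your script, because it lets you keep those motifs out.

1. Reject known repressive motifs and upstream start codons throughout. Without a list, ban neighbouring cytosines, an untested rule that eliminates both suspects.
2. Fix the first 45 nucleotides and the start codon context, since changes there may also affect initiation.
3. Penalise pairing across the whole mRNA while rewarding variety in short subsequences.
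4. Shorten internally, then recheck each version for pairing and for motifs formed at the new junction.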